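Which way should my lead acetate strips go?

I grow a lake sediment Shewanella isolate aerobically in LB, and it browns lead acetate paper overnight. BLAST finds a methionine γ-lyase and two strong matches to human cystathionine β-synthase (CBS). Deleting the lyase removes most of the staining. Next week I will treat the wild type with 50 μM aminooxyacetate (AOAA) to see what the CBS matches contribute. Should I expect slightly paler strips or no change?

Best answer: Expect darker strips. Your CBS matches are probably the cysteine synthases CysK and CysM, so check their annotated reactions. These enzymes consume sulfide and need pyridoxal phosphate, which AOAA attacks. With the lyase still producing, blocking consumption lets more H₂S escape, even in LB at 50 μM.

Keep untreated strips below saturation and normalize to cell density. The evidence comes from one species and CysK inhibition is inferred, so test a cysK deletion too. It should raise H₂S and blunt the AOAA response, and complementation should reverse both changes.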